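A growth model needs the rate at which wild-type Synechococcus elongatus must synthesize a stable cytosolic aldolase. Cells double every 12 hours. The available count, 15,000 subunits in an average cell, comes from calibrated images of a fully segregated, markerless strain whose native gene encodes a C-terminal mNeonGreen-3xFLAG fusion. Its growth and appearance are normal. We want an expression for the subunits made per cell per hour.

First convert the count to its wild-type value, which here means roughly doubling it. To see why, follow how the signal arises.

Let an untagged cell hold N subunits. Tagging changes this to rN. If a fraction m of the fluorophores mature and each gives signal b, the background-subtracted fluorescence is F = bmrN. Calibration and maturation correction divide out b and m, leaving the count C = rN. No optical step removes r, and for this tag in this species r is expected to be near one half. Hence N = C/r ≈ 30,000.

A stable protein must be replenished as growth dilutes it. With doubling time T, the synthesis rate is

S = (ln 2/T)(C/r) ≈ 1,700 subunits per cell per hour.

Assuming r = 1 would halve the answer. Good correlation with published abundances cannot justify that assumption, because a shared multiplier cancels out of a correlation coefficient.

The value 0.5 is tentative, and some proteins may be unaffected. You can obtain r directly as the tagged-to-wild-type ratio of shared native peptide signals in mass spectrometry of matched cultures, normalized to the bulk proteome.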